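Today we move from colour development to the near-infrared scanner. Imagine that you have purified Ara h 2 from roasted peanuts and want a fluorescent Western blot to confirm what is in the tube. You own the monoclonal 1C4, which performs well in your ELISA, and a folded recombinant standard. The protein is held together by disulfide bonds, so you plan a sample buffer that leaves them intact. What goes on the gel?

Load each protein twice, in well-separated lanes, after heating with and without 75 mM DTT. Rely on the reduced lanes. Without reduction, 1C4 can miss Ara h 2 from roasted peanuts completely, and no scanner detects an antibody that has not bound. Your recombinant standard will glow either way, so it cannot warn you. Neither the disulfides nor your ELISA tells you what this antibody needs on a membrane. The cause is unknown, and some other antibodies need intact disulfides, so run both conditions whenever the pairing is new.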